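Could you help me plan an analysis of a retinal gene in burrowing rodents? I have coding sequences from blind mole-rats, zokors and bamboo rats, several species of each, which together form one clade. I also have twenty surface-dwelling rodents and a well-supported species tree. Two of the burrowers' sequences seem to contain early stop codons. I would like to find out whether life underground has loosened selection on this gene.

Plan to test each of your three groups in its own right. RELAX fits ω(test) = ω(reference)^K, with ω standing for dN/dS. K below 1 means relaxation, and K above 1 means intensification. Labelling all the burrowers together forces them to share a K, so one group can produce significant intensification while another is relaxed. A small p-value and good convergence do not rule this out.

1. Verify the stops against the reads, look for frameshifts and splice-site mutations, and map them all onto the tree. Unshared mutations suggest independent losses. Keep alignable pseudogenes, masking the disrupted codons.
2. Fix the three groups before seeing any results, even if the stops prove to be errors. Avoid dividing them into sets of just a few short branches.
3. Run the whole clade against the surface rodents, and regard the answer as provisional.
4. Run each group, including its internal branches, against those same surface rodents. Specify the reference explicitly and leave the other burrowers unlabelled, so that they stay out of it. Correct the p-values for multiple tests.
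5. Compare the K estimates as well as their significance. This step decides your conclusion. If the directions agree, the pooled result is a fair summary. If they conflict, report each group and make no general claim about burrowers. Check any apparent driver by repeating the pooled run without it.
6. Compare the results with your mutation map and with branch-model dN/dS. Intensification in a group with pseudogenes suggests mixed regimes or alignment errors. Rerun without pseudogenes to learn whether intact copies are also relaxed.
7. Use the same partitions on related retinal genes to see whether the pattern is specific to yours.

Treat a nonsignificant group as unresolved, and do not equate relaxation with loss of function. For any copy too eroded to align, rely on its inactivating mutations.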